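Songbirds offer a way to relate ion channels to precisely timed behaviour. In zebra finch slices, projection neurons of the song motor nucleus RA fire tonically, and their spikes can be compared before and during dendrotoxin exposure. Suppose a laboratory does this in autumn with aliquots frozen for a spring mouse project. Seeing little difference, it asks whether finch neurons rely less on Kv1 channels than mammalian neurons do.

A species difference cannot be inferred from a reagent whose present activity is unknown. Success in spring offers no assurance for autumn, since dendrotoxin solutions may decline within weeks even when frozen as directed. The advice to use them within about a month rests on sparse observation, so a functional check should decide the matter.

Place a rodent cerebellar slice on the finch rig and apply the same batch. Spontaneous inhibitory currents in Purkinje cells should increase. If they do, the earlier applications gain support. If they do not, the time of failure is unknowable, and the bird experiments need repeating with freshly dissolved toxin and a parallel control.

The measurement must also resolve small changes. In cerebellar nuclear cells, effective block moves threshold down by only some 1.5 to 4 mV, and the finch value may differ. Silence fast synaptic input, cancel any shift in interspike voltage with steady current, and compare averages of 50 or more peak-aligned spikes at a fixed slope of 10 V/s. Without voltage matching, sodium channel inactivation could disguise a real response as avian insensitivity.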